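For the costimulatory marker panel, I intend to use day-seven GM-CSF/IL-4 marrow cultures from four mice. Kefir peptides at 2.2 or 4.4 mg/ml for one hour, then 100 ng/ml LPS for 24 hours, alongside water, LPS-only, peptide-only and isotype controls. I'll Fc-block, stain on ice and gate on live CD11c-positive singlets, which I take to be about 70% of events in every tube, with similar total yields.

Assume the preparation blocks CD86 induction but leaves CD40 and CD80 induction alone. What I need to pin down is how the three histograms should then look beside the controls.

Milligram-per-millilitre peptide is a heavy dose, and injured cells could mimic suppressed maturation. Here, though, live CD11c-positive fractions and yields match across tubes, dead cells are gated out, and normal CD40 and CD80 induction would show that the cells still respond. Toxicity would not explain a selective CD86 block.

LPS alone should shift all three histograms right of water. With peptide plus LPS, CD86 should stay near the water trace, or closer to it at 4.4 mg/ml if the lower dose blocks incompletely. CD40 and CD80 should overlay LPS alone at both doses. Peptide-only traces should resemble water, with basal CD86 and CD80 still above their isotypes.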